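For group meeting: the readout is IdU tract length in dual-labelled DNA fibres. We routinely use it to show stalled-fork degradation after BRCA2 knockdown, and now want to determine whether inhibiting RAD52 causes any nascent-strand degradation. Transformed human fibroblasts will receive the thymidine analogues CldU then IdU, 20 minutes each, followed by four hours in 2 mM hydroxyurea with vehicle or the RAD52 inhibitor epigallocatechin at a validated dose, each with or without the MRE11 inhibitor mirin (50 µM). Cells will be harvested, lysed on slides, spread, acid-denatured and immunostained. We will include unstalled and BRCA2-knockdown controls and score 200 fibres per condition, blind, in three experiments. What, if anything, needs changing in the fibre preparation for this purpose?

If RAD52 inhibition causes degradation like that following BRCA2 loss, IdU tracts should shorten during hydroxyurea treatment, with rescue by mirin if MRE11 is responsible. Adding the inhibitor after labelling excludes slower synthesis during the pulses as an explanation, and blind, replicated scoring against vehicle addresses selection bias and variable stretching. Shortening would therefore be interpretable.

The aim, however, is to detect any degradation, so unchanged tracts must be interpretable too. Each fork produces two labelled daughter duplexes, one carrying the nascent leading strand and the other the nascent lagging strand. Brief lysis on a slide includes no protease digestion, and sister chromatids can remain together and spread as one fibre. If both nascent strands are resected, that fibre's IdU tract shortens. If only one is resected, the intact sister still supplies a full-length signal. The tract may be dimmer, but its measured length is unchanged.

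The controls do not resolve this. BRCA2 knockdown demonstrates sensitivity to the kind of degradation that spreading already reveals, while unstalled and mirin-treated samples could all look identical despite loss from one strand. Acid denaturation exposes the analogues after the DNA is fixed in place, so it cannot move the sisters apart. Whether RAD52 inhibition produces strand-specific loss is unknown, but the two arms of a fork differ structurally, and nothing stated excludes it.

Separating the sisters would make such loss visible, with an expected mixture of shortened and full-length IdU tracts. The preparation should therefore change from on-slide lysis and spreading to proteinase K digestion in agarose plugs followed by DNA combing. The labelling, treatments and controls can stay, with tract-length distributions examined alongside their averages.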